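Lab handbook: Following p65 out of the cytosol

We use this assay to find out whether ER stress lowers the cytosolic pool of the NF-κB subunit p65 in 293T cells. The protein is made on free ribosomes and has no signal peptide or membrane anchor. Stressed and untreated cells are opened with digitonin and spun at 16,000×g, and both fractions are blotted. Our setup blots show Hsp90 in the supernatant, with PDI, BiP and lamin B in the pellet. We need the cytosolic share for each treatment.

Use the ordinary single spin for this assay. A 16,000×g supernatant overstates the cytosolic pool when the protein of interest can ride inside transport vesicles, as proteins that have entered the ER can. Those substrates need ultracentrifugation and an accessibility test. Because p65 never enters the secretory pathway, the vesicles in this supernatant do not enclose a pool of it, and its band can be read as extracted cytosolic protein.

1. Harvest about two million cells per condition and wash them in cold buffer. Matching cell numbers keeps the amount of detergent per cell constant.
2. Resuspend them in 100 µl of isotonic buffer containing 0.01% digitonin and protease inhibitors, and leave them on ice for 10 minutes. This opens the plasma membrane while sparing internal membranes. Retitrate if you change cell lines.
3. Centrifuge at 16,000×g for 10 minutes at 4°C. Nuclei and bulk ER sediment, leaving the released cytosol above them.
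4. Remove the supernatant carefully, and dissolve the whole pellet in SDS sample buffer. Shear the DNA so that viscosity does not cause uneven loading.
5. Load equal cell equivalents of the two fractions. Loading equal protein masses would distort the ratio, because the fractions contain different total amounts.
6. Probe for p65 and the markers. Hsp90 release shows that the cells opened, while lamin B, PDI and BiP in the pellet show that nuclei and ER were retained. Repeat any sample with poor Hsp90 release, since unopened cells inflate the pellet signal.
7. Quantify unsaturated bands and calculate supernatant / (supernatant + pellet). Using both fractions allows for differences in total p65.

Compare this share between stressed and untreated cells across independent cultures, and report it as the cytosolic fraction. No further clearing of the supernatant is needed.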